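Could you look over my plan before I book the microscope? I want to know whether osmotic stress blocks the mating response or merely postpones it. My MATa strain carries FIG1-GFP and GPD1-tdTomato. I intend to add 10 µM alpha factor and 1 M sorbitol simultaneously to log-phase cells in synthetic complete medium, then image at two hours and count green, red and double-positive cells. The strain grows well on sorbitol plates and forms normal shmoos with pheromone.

What stands out is that your cells will meet sorbitol and pheromone together, while you have checked them only separately. Expect that pairing to kill about a third within two hours. Dead cells stop making reporter and may fluoresce red, so you would count them as stressed cells with a blocked mating response. With 0.75 M KCl, expect only around one in twenty to die, even though it is the stronger osmotic shock.

1. Switch to KCl. Prepare normal-strength synthetic complete medium with 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor, and mix it 1:1 with your culture. Use 0.5 M final KCl if you want a milder shock.
2. Run a pilot with no treatment, pheromone alone, KCl alone and both. Stain samples with 0.01% methylene blue beforehand, at two hours and at the endpoint.
3. Score several hundred cells per condition and divide the blue count by the total. If combined treatment kills far more than one in twenty at two hours, use the single treatments to decide which dose to reduce.
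4. Remove dead cells from the fluorescence analysis using the stain, never the reporter colours, and state the fraction removed. Put a reporter-free strain through the same treatments to reveal spurious fluorescence.
5. Image repeatedly for about three hours. A delayed response approaches the pheromone-only level later, whereas a suppressed one stays low. Expect a lag of roughly half an hour and a modestly lower peak, although GFP timing may differ.
6. Confirm that any silent or red-only group is alive before interpreting it. If you keep sorbitol as a non-ionic control, analyze its survivors only.

The mechanism of this death is unknown, and the estimates rest on one laboratory background. Repeat the viability pilot whenever you change the strain, dose, salt or order of addition.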